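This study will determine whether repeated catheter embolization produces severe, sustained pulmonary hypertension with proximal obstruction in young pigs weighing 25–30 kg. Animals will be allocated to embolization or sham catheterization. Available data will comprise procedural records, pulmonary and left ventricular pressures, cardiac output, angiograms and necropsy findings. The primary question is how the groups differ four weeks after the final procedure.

Per-protocol induction will be defined by embolus length and placement, since clot resorbs and small particles lodge distally, generally leaving mean pulmonary artery pressure (mPAP) under 40 mmHg. Qualifying animals will receive only size 0 silk in 15 cm strands, flushed singly with saline, with 15–30 anticipated per session. Three weekly unilateral sessions will follow a left, right, left order and preserve the right cranial lobe.

Records must identify why dosing ended: mPAP above the session's threshold (40, 45, then 50 mmHg), reduced cardiac output, mean systemic pressure below 60 mmHg, or complete occlusion.

We will report the between-group difference in mPAP, measured on room air at normocapnia, with its confidence interval. The planning value for embolized animals is approximately 50 mmHg, which rests on little evidence and will be checked in the initial animals. Resistance will equal (mPAP − left ventricular end-diastolic pressure) / cardiac output, as wedge pressure may be unreliable. Low pressures will prompt review of plug location on angiograms and at necropsy. All deaths will be reported by group.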